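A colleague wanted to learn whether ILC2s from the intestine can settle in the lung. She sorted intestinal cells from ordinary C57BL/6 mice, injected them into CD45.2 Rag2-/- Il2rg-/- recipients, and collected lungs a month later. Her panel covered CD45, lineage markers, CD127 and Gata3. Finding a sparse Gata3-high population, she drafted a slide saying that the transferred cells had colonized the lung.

Donors and recipients here are both CD45.2, so nothing marks those cells as transferred. Such recipients can have sparse Lineage- CD127+ lung cells of their own, some Gata3-high but lacking ST2 and CD25. Not all groups see them, so she should examine her colony. She should repeat the stain with both markers, set the double-positive gate against matched, uninjected mice, and claim colonization only for a clear excess. Because intestinal ILC2s often express little ST2, a negative result would be inconclusive and would call for CD45.1 donors.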